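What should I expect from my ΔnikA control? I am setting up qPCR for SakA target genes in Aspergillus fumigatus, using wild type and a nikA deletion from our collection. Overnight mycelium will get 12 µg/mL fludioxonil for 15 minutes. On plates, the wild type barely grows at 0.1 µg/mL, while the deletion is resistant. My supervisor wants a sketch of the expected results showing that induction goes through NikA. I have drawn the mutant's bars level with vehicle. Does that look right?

The usual design pairs one strong dose with the assumption that a resistant mutant will be silent, but excess fludioxonil can activate SakA without NikA. Taking 0.1 µg/mL as your approximate IC90, the concentration that inhibits growth by 90%, your dose is 12 ÷ 0.1 = 120 times that. I would draw clear induction in the mutant, though weaker than in wild type.

To test NikA properly, give both strains vehicle, 0.1, 1 and 10 µg/mL. Expect wild type to respond at all three doses, with the mutant flat at the first two and partly induced at the third. Base your claim on the lowest doses that clearly induce wild type, and name that range.

Add a phospho-SakA blot, comparing against each strain's vehicle control and untreated wild type, since the mutant's resting signal may be elevated. An osmotic shock will check that its pathway still works.

Those boundaries rest on limited evidence and may move with strain, culture age, medium or timing, so repeat the series if any of these changes.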